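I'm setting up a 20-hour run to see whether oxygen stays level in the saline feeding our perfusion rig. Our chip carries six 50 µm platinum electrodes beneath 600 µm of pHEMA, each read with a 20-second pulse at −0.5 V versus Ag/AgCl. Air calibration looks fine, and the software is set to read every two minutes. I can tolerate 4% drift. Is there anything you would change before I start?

Change the timer to at least 30 minutes, and preferably an hour. Your setting delivers 600 pulses, which could inflate the current magnitude by half or more and make steady oxygen appear to climb. Giving oxygen time to diffuse back does not prevent this.

Allow roughly 0.1% gain per pulse. Your 4% tolerance then buys 40 pulses per electrode, and 1,200 minutes divided by 40 is 30 minutes. The per-pulse figure rests on little evidence, so first rehearse all 20 hours in protein-free saline at fixed oxygen and temperature.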